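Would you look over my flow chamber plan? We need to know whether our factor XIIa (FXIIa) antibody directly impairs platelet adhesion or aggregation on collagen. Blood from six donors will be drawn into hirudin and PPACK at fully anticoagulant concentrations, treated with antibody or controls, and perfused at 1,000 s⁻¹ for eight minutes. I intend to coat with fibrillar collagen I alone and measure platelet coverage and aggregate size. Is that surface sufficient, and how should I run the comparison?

Yes, collagen alone suits this experiment.

The coating becomes a concern when you measure an FXIIa inhibitor's effect on fibrin in recalcified blood. Collagen produces little fibrin during a short arterial run, so it can make the inhibitor look weak. Adding immobilised tissue factor can reveal a larger absolute effect, because the extra fibrin remains partly FXIIa-dependent. Not every lab finds this, so check it with corn trypsin inhibitor if you later study fibrin.

Your blood contains hirudin and PPACK, which block thrombin. Fibrin will not form on either coating, and tissue factor would add nothing to your question about platelets. Proceed as planned.

1. Coat 2 µL spots of fibrillar collagen I at 50 µg/mL. Leave them for an hour in a humid box, rinse, and block with albumin.
2. Divide each donor's blood among vehicle, isotype control and your antibody. Include an integrin αIIbβ3 blocker to show that the assay detects impaired aggregation.
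3. Label the platelets and give every sample the same incubation time. Rotate the running order between donors, since platelet responses change as blood stands.
4. Perfuse at 1,000 s⁻¹ for eight minutes, preferably in duplicate. These anticoagulants do not chelate calcium, so no recalcification is needed.
5. Image preselected fields every two minutes with fixed exposure settings. Measure coverage and aggregate size using the same threshold throughout.
6. Average the replicates, then calculate isotype value minus antibody value for each donor. Report the control baselines and the mean paired difference with its confidence interval.

Decide beforehand how large a reduction would matter. If the interval excludes that reduction and the positive control works, you can conclude that the antibody has no meaningful direct effect on platelet deposition under these anticoagulated conditions.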